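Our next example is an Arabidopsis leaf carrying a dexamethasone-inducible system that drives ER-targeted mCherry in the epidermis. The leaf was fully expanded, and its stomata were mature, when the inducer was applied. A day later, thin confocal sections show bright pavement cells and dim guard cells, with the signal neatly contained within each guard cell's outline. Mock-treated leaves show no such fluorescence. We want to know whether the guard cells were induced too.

Dim cells beside bright ones deserve caution when plasmodesmata connect them, because this kind of construct can yield free mCherry that moves next door. The sign would be fluorescence filling the dim cells' nuclei and cytoplasm. Here, however, the stomata matured before induction, and mature guard cells have no functional plasmodesmata. Protein made in pavement cells has no route into them. We can therefore read the images in the ordinary way. Measure guard cell fluorescence, subtract the mock-treated background, and report that the guard cells were induced, with a weaker reporter signal than their neighbors.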